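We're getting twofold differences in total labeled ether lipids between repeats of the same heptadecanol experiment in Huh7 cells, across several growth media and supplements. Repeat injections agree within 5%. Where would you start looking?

I'd start with how the heptadecanol gets into the medium. It is barely soluble and readily precipitates or sticks to plastic, so the delivered dose can vary in any medium. Your repeat injections largely clear the instrument, but don't test anything upstream.

In order of likelihood:

- The dose varies. Warm the ethanol stock in glass until fully dissolved, then mix it into warm medium containing a fixed amount of BSA or serum. Keep ethanol at about 0.1% and standardize the wait before dosing.
- The cells differ. Density and feeding history affect lipid synthesis, so seed by count, feed on a fixed schedule and label at 60 to 70% confluence, using one serum lot.
- Extraction recovery varies. Add ether PC and PE standards with the first solvent, and normalize to total phospholipid.

To separate these, label triplicate wells from one plating with three independently prepared batches of labeling medium, measuring heptadecanol in each as you dose. Differences between batches implicate delivery, while scatter within them suggests harvesting or extraction. If both are tight, look at day-to-day cell state.

Before that, check unlabeled ether lipids in your existing runs. If they move with the labeled ones, start with recovery and normalization. Should some variation persist, include a reference condition every time and compare treatments within each experiment.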